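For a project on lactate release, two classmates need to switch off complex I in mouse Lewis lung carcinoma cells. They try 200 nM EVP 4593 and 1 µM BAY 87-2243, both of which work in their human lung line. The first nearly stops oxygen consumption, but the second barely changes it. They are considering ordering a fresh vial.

**1. Why might fresh compound behave identically?**

Potency depends on the model. Mouse cells may require about twenty times more BAY 87-2243 but only about double the EVP 4593. Evidence is limited, so local testing decides.

**2. What should they measure?**

They should measure maximal respiration under FCCP across doses reaching at least 20 µM BAY 87-2243, subtract the rotenone/antimycin rate, and adopt the first dose giving essentially zero.

**3. What would justify using so much?**

Matched complex I knockouts, supplemented with pyruvate and uridine, should grow equally well for three days with or without that dose.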